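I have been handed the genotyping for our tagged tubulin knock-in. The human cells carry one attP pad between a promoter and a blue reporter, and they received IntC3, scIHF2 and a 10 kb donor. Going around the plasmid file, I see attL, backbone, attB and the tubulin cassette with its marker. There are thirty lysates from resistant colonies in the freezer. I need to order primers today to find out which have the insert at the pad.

My instinct is to design across attP × attB junctions, but that could make every targeted colony look negative. Offered both sites, IntC3 favors attL and brings the backbone along. I will therefore open the circle at attL: promoter, attP, backbone, attB, tubulin cassette, attL, blue reporter. That calls for promoter-to-backbone and cassette-end-to-reporter primer pairs. The preference has not been widely tested, so I will also order pairs for attB entry and for a backbone-free circle, then sequence both junctions before assigning any clone a route.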